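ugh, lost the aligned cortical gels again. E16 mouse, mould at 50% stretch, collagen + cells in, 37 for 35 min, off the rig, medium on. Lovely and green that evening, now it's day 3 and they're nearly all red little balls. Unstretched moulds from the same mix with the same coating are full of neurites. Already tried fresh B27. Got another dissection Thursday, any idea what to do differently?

That's a rotten way to lose a dissection. My best bet is that you're releasing too late. After 35 minutes at 37 °C the gel has set, so coming back from 50% stretch shortens it by a third and probably squeezes the neurons with it. Even rounded ones can stain live that evening, then die by day 3. Your healthy unstretched gels largely clear the cells, collagen, coating and B27.

On Thursday, load the mix cold, hold for about five minutes at room temperature and release while it's still partly liquid. Then give it 30 minutes at 37 °C and add medium. This spares the cells and lets the first short fibrils turn into line. Timing matters more than the amount of stretch, though 30 to 40% is enough. Setting speed varies, so try a few holds without cells beforehand and take the earliest that aligns. Random fibrils suggest too early, wrinkles too late.

The next suspect is drying or temperature on the rig, especially if your controls set in a covered dish elsewhere. Cover the mould, put wet sterile gauze beside it and check that any motor isn't heating it. Less likely, the gel is peeling and collapsing after release, so look for a shrunken, opaque strip. Less stretch should help there.

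I'd split one mix between your usual 50% protocol, 50% with early release, 30 to 40% with early release, an unstretched mould set on the rig, and your normal unstretched control, in duplicate if you can. If the unstretched rig sample dies, blame the conditions on the rig. If it lives and early release rescues the stretched gels, it's the timing. If you must run them in sequence, neutralise fresh collagen for each so that waiting time doesn't confuse things. Judge survival and neurites on day 3, since the first evening is too early.

If even early release kills them, align the collagen without cells and seed the neurons on top afterwards. You lose full embedding, but keep the guidance without straining the cells.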